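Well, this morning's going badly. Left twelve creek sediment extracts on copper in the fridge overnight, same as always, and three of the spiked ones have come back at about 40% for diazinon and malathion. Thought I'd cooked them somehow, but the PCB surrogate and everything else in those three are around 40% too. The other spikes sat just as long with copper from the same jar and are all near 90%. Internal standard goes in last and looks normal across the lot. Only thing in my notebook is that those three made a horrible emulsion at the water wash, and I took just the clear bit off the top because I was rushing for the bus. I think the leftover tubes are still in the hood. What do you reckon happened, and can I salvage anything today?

You most likely left about half the organic layer in the emulsion, and it should still be in those tubes. Everything fell equally, including the PCB surrogate, which copper leaves alone, and the other spikes survived the same night. The normal internal standard points to a loss before it went in.

Cap and label the tubes now, then try this:

1. If the solvent has evaporated, add a few mL of your extraction solvent and rinse the walls. The analytes should mostly still be there.

2. Add a few mL of saturated sodium chloride and centrifuge in solvent-safe tubes for five to ten minutes at about 1,000 g, if they are rated for it. If the emulsion holds, chill it or pass it through glass wool.

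3. Collect the organic layer and extract the remainder twice more, inverting gently. Dry the combined solvent over sodium sulfate.

4. Give it your usual remaining cleanup, keeping copper contact only as long as needed to remove the sulfur.

5. Make it up to the usual volume with the usual internal standard and run it separately. Add the amounts found in the two portions. Pooling them after dosing both would double the internal standard and halve your apparent result.

Finding roughly another 50% of the surrogate confirms the explanation. Malathion may come back lower after a night in contact with water, particularly if the wash was alkaline, and diazinon is more vulnerable if it was acidic. If the leftovers contain very little surrogate, look at later transfers or evaporation.

If the tubes are gone or the totals still fail, re-extract those three from retained sediment. Surrogate correction is reasonable for a uniform physical loss like this, but only if your method allows it, and the results should be flagged. The other nine should be fine if their surrogates pass. Next time the bus is due, cap the emulsion and leave the whole tube in the fridge.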